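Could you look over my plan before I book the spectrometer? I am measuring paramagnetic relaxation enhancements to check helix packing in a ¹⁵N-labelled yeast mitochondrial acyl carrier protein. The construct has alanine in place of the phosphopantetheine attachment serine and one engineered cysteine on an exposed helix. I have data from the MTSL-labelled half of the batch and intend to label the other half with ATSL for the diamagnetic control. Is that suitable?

Yes, go ahead with ATSL. The concern with that analogue arises when it rides on a flexible phosphopantetheine arm, where it can restrict motion and produce two long-lived states with doubled peaks. That situation calls for reducing the MTSL sample with ascorbate. Your construct lacks the attachment serine, so it has no arm, and your label occupies an ordinary surface cysteine.

Match the samples in buffer, concentration and temperature. Confirm the mass, and make the routine overlay with untagged protein to check for single, minimally shifted peaks. Then calculate Γ₂ = R₂(MTSL) − R₂(ATSL) for each amide.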